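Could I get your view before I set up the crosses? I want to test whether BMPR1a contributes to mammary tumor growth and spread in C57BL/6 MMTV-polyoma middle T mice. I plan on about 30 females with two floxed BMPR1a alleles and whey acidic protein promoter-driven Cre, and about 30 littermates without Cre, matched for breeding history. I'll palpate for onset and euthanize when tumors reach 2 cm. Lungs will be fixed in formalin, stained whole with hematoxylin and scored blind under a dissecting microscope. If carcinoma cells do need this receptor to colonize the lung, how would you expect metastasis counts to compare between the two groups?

I'd expect the counts to be much closer than a true requirement would suggest, perhaps somewhat lower with Cre, but quite possibly indistinguishable.

What I keep coming back to is which cells actually lose the receptor. The whey acidic protein promoter is mainly active in late pregnancy and lactation, and even then deletion is mosaic. Middle T transforms cells at many sites independently of Cre, starting around puberty. Matching breeding history makes the groups comparable, but it doesn't make deletion complete, especially in virgins.

Could the leftover intact cells be too few to matter? I doubt it. If colonization needs BMPR1a, the lung selects for exactly those cells, and a 2 cm tumor could supply plenty. Hematoxylin won't tell you their genotype, and with metastasis counts varying so widely, 30 mice per group could miss a partial reduction.

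I'd add a Cre reporter, breed all the females through lactation, and measure recombination in primary tumors and microdissected metastases. Mostly deleted primaries giving receptor-intact metastases would support your hypothesis even with equal counts.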